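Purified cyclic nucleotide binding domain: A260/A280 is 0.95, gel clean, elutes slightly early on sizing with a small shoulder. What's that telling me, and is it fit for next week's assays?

Most likely it has carried nucleic acid or bound cyclic nucleotide through the prep, and I wouldn't use it for binding assays until you know which. Pure protein usually gives about 0.55 to 0.6, and neither contaminant shows on a Coomassie gel. The early elution and shoulder favour some nucleic acid, but these domains often retain cAMP from E. coli, so you could have both. Slightly early elution alone can simply reflect shape or dimerisation.

First take a properly blanked spectrum from 240 to 350 nm. Signal above 320 nm suggests scattering from aggregates, so spin and reread. Check the expected ratio too, since a domain without tryptophan absorbs weakly at 280 nm. Then compare A260/A280 across the sizing peak. A higher ratio in the shoulder suggests nucleic acid, while a uniformly high one suggests bound nucleotide. To confirm, heat an aliquot to 95 °C for five minutes, spin, and pass the supernatant through a 3 kDa filter. Released cAMP passes through and absorbs near 260 nm, whereas long nucleic acid is retained.

For nucleic acid, treat with Benzonase at about 25 U/mL with 2 mM magnesium in low salt for an hour, then use a heparin or anion exchange column, or rebind to your affinity resin and wash with 1 M NaCl. Repeat the sizing and leave out the shoulder.

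Bound cAMP often survives dialysis. You can exchange it for a weaker ligand, often cGMP, and wash that out extensively. Failing that, unfold in 6 M guanidine, wash and refold, testing a small portion first because the empty domain may be less stable.

Next week is realistic if you get a symmetrical peak, a ratio near the expected value and a thermal shift with added cyclic nucleotide. Until then, measure concentration by Bradford, as A280 will overestimate it.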